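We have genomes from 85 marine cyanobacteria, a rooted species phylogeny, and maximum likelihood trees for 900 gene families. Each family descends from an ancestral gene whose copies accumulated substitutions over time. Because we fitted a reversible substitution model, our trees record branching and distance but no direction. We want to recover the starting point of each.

Duplications, losses and transfers shape topology, so parsimony seeks the root needing the cheapest history. Cheap transfers may let wrong roots fit. That explanation is untested, but loss/duplication/transfer costs of 1/2/5 root better than 1/2/3, even under frequent transfer.

Tree error also scrambles topology, and heavy transfer drives parsimony roots tipward. Distances remain informative: under an approximate clock, ancestor a lies halfway between leaves i and j, so path lengths give 2d(a,i)/d(i,j) − 1 ≈ 0. Minimizing its root mean square over all pairs gives minimal ancestor deviation rooting. Prefer this for unreliable topologies or beyond roughly 0.05 inferred transfers per leaf.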